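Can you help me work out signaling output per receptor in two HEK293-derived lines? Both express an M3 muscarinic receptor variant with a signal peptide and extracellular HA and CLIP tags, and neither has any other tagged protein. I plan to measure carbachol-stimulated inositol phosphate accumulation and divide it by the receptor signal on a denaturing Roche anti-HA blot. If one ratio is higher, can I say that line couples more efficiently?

Your ratio would leave most of the receptor out of its denominator. For this construct in these cells, Roche anti-HA misses the dominant, mature, N-glycosylated band and shows only a weaker, faster one. A difference in maturation could then pass for a difference in coupling.

Blot with NEB's CLIP-reactive anti-SNAP antiserum, which detects both forms. Since carbachol acts at the cell surface, also label intact cells with 10 nM CLIP-Lumi4Tb to get relative surface levels, and use those values when comparing the responses.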